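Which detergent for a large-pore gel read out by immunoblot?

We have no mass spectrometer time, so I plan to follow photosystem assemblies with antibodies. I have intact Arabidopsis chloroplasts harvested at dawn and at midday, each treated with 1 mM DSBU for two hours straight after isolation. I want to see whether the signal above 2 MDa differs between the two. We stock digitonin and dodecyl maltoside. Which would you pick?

Pick SDS instead. Chloroplasts already treated with DSBU largely resist digitonin, and dodecyl maltoside releases mostly material below 2 MDa. Antibodies cannot detect what stays in the pellet, and the covalent links will hold your assemblies together.

Extract in 1% SDS for 20 minutes at room temperature, then spin for two minutes at 20,000 × g. Run the supernatant with 0.1% SDS in the cathode buffer, omitting Coomassie throughout. Support for this is limited, so blot an SDS extract without DSBU alongside to confirm that your large species depend on cross-linking.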